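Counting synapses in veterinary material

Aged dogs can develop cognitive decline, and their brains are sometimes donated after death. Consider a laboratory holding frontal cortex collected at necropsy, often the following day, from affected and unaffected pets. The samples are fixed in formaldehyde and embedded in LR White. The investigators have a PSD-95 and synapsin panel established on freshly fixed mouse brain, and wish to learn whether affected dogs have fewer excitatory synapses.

A change in tissue history requires a fresh choice of clone. It is tempting to retain the established antibody and allow for dimmer staining, but one clone may fail outright while its siblings work. PSD-95 clone K28/43 behaves this way in embedded human autopsy cortex, where K28/77, K28/74 and K28/37 still label synapses. The human evidence is slight and does not establish what happens in dogs, so these clones are only candidates.

Selection is therefore done on the necropsy blocks. All four clones are titrated on ribbons of 70 nm sections from several animals, with synapsin and an independent PSD-95 antibody as references. Genuine puncta typically occupy at least two sections, border presynaptic labeling and lie outside nuclei. Lipofuscin is removed from the analysis.

Two quantities decide the ranking. Sensitivity is the number of reference-defined synapses detected per unit volume, and specificity is that number of synapses divided by all the candidate's puncta. One clone strong on both serves the entire cohort, and a second verifies any apparent loss.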